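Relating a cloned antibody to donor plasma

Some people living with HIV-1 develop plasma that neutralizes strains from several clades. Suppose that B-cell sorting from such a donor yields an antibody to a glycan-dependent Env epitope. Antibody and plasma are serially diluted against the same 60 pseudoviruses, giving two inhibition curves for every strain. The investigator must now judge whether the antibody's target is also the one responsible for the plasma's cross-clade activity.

The height of the antibody curves determines the endpoint. IC50 serves well when inhibition approaches completion. Some antibodies, however, leave most particles infectious even at saturation. They have no IC50 on strains they clearly recognize, so an IC50 tally wrongly points to other specificities.

Fit y = T/[1 + (m/c)^h], where c is concentration, m the midpoint, h the slope and T an unconstrained plateau. When several plateaus lie near or under 50%, use absolute IC20 throughout:

IC20 = m × [20/(T − 20)]^(1/h).

A sensitive strain has T above 20 and reaches 20% reproducibly and dose-dependently at tested concentrations. Because experience with this threshold is limited, parallel controls are essential. An irrelevant antibody should produce no IC20, and weak antibodies should remain narrow. Only control scatter justifies raising the threshold.

Compare the sensitive strains with those having plasma ID50 above 100, and rank-correlate IC20 with ID50, tying resistant strains last in potency. Overlap and a strong negative Spearman coefficient support shared specificity even when IC50 coverage is poor. Epitope mutants resisting the antibody should also lose plasma sensitivity.

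Report maxima and breadth at IC20, IC50 and IC80. IC20 breadth does not establish protection, and an antibody plateauing below 50% cannot alone produce the plasma titer.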